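Seeing healthy sheets of colon cells on a standard membrane, you might declare the support adequate. Yet remove oxygen from their upper surface and add bacteria, and they fall apart. A thin collagen film on a large-pore membrane keeps them intact, possibly through softness and better feeding.

Likewise, steroid-treated zebrafish larvae can have normal-looking muscle, probably because they swim too little to tear it. Warm them so that they swim, and fibres detach. In both cases, easy conditions conceal a difference that a challenge exposes.

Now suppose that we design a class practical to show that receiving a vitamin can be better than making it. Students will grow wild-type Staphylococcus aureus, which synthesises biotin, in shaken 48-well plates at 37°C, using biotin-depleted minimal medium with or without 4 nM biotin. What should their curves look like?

These bacteria, at their favourite temperature, resemble the unchallenged sheets and resting fish. Their own biotin supply may keep up, so the curves may overlap and persuade the class that the gift is worthless.

Don't copy the fish remedy, though, because here cooling works better than heating. A benefit invisible at 37°C can appear at 30°C, with doubling times falling from roughly four hours to two and a half. The reason is unproven, and laboratories disagree about the effect, so rehearse with your strain at both temperatures. Wash the inoculum, dilute to OD600 0.0001, and allow the cooler plate about 40 hours.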